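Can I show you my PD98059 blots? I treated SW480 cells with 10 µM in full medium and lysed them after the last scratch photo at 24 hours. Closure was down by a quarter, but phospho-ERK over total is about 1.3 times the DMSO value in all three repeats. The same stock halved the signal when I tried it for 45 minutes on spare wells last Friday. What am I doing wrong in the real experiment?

Probably nothing. This looks like ERK rebound: SW480 cells are KRAS mutant, and inhibiting MEK releases feedback on RAF, which can overwhelm 10 µM PD98059. Your 45-minute test shows the stock works, though the drug could also be fading overnight.

- Lyse scratched wells at 1, 6 and 24 hours with matched DMSO controls to see how long inhibition lasts.
- Put the 24-hour drug and DMSO media on fresh cells for 45 minutes. If the drug medium still lowers phospho-ERK, it's rebound. Otherwise, replenish it every 8 to 12 hours.
- For more sustained suppression, try trametinib at 10 to 100 nM.

The slower closure could well reflect early inhibition. Add an 8-hour photo and an endpoint cell count, since reduced proliferation may contribute.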